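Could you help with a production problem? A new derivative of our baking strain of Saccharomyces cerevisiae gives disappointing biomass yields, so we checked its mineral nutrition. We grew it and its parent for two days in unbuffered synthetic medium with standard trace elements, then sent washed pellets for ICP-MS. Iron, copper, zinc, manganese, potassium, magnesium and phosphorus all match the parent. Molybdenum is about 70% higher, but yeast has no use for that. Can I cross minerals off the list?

Not yet. Your first hypothesis should be iron deficiency, possibly from poor copper supply, since high-affinity iron uptake needs copper. In sufficient medium, uptake defects can raise Mo while Fe, Cu, Mn and Zn look normal. Evidence for that pattern is thin, and Fe or Cu can fall under other conditions, so check it in your background.

1. Grow four cultures each of the derivative, its parent and iron-limited parent. Include fet3Δ, ftr1Δ and ctr1Δ strains with their own wild type. Keep your harvest time and washes, and confirm that Mo rises in the deficient controls.
2. Treat high Mo, low Fe or low Cu in the derivative as grounds to continue.
3. Measure growth under iron chelation and iron-regulon induction. Add iron and copper separately, looking for restored growth and normal Mo.
4. Test growth on glycerol with and without each supplement, and record spent-medium pH.

Mitochondrial dysfunction is the main alternative. It often lowers K and Mn too, but can raise Mo alone. Rescue by either metal favors a supply problem, whereas persistent failure on glycerol points toward mitochondria.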